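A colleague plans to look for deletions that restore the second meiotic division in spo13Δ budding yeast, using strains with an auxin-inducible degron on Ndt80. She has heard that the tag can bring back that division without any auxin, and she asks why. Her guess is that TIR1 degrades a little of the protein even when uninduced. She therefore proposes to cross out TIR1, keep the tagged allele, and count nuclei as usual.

Removing TIR1 will not help. The uninduced tag lowers Ndt80 about tenfold even in its absence, so leaky TIR1 activity cannot be the explanation. Otherwise normal cells hardly notice the loss, but about half of spo13Δ cells regain their second division.

Nobody knows how the tag lowers the protein. The shortage is probably what causes the rescue, though the tag might also change Ndt80's activity. If she wants to pursue this, she can bring the tagged protein back to its normal level and ask whether the rescue disappears.

Her controls are the same under either explanation. She should count the tag as a mutation and score spo13Δ and each double mutant with tagged and untagged NDT80, side by side and without auxin. She should also blot samples from matched stages with an antibody to Ndt80 itself, since an anti-tag antibody would miss the untagged reference.

The cross worth making is the one that restores untagged NDT80. She should call a deletion a suppressor in its own right only if it rescues in that background.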